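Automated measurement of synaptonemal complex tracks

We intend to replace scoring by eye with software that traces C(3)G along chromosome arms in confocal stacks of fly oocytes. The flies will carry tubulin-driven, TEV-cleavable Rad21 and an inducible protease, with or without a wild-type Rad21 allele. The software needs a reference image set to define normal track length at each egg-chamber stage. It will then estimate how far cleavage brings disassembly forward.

Build the reference set from uninduced females of the genotype being tested. Induced heterozygotes look suitable because null/+ flies have normal timing, but a wild-type allele prevents only about half of the advance caused by cleavage. Software calibrated on them would accept early disassembly as normal and report roughly half the true effect.

1. Set the track-length thresholds on uninduced ovaries and then lock them, so that affected oocytes cannot redefine normal.
2. Image induced homozygotes and induced heterozygotes as separate classes. Not every lab gets the same heterozygote result, so we need to measure it in our flies.
3. Add null/+ and protease-only females to test gene dosage and protease toxicity, respectively.
4. Acquire all classes side by side with identical settings and coded filenames, because staging and trace correction still involve judgment.
5. Inspect the protease-only class first, since a shift there suggests toxicity that must be resolved. If it is normal and the heterozygotes disassemble early, label them as partial loss and keep them out of the reference set.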